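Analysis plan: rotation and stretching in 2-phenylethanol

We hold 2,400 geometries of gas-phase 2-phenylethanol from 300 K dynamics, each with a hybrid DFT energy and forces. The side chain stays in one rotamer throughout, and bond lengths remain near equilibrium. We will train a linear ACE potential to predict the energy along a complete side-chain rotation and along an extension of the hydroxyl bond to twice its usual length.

The energy reference is specified in advance. We will calculate ground-spin-state energies for isolated C, H and O with the same functional and basis, and hold the one-body terms at those values. Forces will be fitted jointly with E_total − Σ_Z N_Z E0(Z), where N_Z is the count and E0(Z) the atomic energy of element Z. No centering or intercept will follow.

A mean-centered model will not be substituted if it scores better on held-out frames. It equates the stability of free atoms with that of the molecule, and can predict falling energy where an unvisited barrier belongs.

The many-body basis will have an inner cutoff, with a low-degree pair basis supplying repulsion. We will tune the smoothness penalty against validation errors and a few extended DFT scans, tolerating higher force errors to remove false dips.

Since the evidence behind this reference choice is narrow, final profiles will be checked against DFT scans unused in tuning. The long hydroxyl stretch will be interpreted qualitatively, because no fragments appear in training.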